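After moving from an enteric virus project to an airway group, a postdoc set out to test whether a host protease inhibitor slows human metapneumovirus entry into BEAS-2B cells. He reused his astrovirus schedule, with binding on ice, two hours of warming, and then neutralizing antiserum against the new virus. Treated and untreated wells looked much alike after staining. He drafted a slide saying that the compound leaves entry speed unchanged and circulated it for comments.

This design cannot support the slide. Metapneumovirus can be more than half protected from antiserum within about ten minutes. By two hours, even substantially delayed virus may have caught up with the control.

His old schedule suited a slow combination. Astrovirus can take a couple of hours to reach half-escape from serum, well beyond its genome release half-time of under an hour. Neither another virus's schedule nor the timing of a later entry step reliably predicts escape.

He needs a vehicle-only curve in BEAS-2B cells with this antiserum at a fixed dilution, exposure and temperature. Suitable times are 0, 5, 10, 20, 30, 60 and 120 minutes. The late points belong there because rapid escape may not hold in every system. Time zero should yield hardly any foci.

For each time, he should express foci with antiserum as a fraction of foci without it. If five minutes already gives more than 0.5, he must repeat with earlier samples before interpolating. He can then retest the inhibitor at the half-escape time, using separate no-antiserum wells for each treatment. A delay would appear as a smaller fraction.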